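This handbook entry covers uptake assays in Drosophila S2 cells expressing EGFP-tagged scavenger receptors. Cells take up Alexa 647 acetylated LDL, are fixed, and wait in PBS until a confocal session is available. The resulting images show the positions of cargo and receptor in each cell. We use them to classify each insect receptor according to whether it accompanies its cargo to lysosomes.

Never classify a receptor from unpermeabilized cells alone. Acid dims EGFP, and lysosomal EGFP can remain invisible despite fixation and neutral storage.

1. Before uptake, pulse with fixable dextran for one hour and chase for six, so that lysosomes carry a marker that survives detergent.
2. Include cargo-free and untransfected wells to reveal baseline delivery and autofluorescence.
3. Fix duplicate coverslips in 4% paraformaldehyde for 15 minutes to obtain a matched pair.
4. **Treat one with 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature.** This is the essential step, because it opens compartments to the buffer.
5. Image both in neutral buffer at identical settings, and compare background-subtracted EGFP within dextran spots. A gain means that the tag arrived but was masked.
6. If both are dark, try receptor antibodies and repeat uptake with lysosomal protease inhibitors, since saponin cannot restore digested protein. Record "not detected" and the permeabilization status.

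Evidence for unmasking is limited, and leftover acidity is an unproven cause. Your paired coverslips test whether it occurs in fly cells.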